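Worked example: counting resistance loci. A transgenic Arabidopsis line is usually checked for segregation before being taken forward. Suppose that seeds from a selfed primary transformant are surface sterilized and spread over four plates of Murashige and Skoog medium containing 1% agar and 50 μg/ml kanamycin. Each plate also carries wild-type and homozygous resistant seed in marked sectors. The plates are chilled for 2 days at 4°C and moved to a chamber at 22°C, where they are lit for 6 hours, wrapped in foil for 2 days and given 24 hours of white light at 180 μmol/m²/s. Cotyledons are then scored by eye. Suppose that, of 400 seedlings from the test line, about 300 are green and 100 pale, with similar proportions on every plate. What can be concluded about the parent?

Let's start with what selfing predicts. A parent hemizygous at one dominant resistance locus gives three resistant seedlings for each sensitive one, so we expect 100 pale out of 400, give or take about nine. Two unlinked loci give 15:1, or only 25 pale.

Before trusting the count, we should ask whether colour reports resistance after so short a treatment. The first light triggers germination, darkness produces etiolated seedlings, and the final day lets them green. Kanamycin blocks plastid translation, so sensitive cotyledons stay pale while resistant ones accumulate chlorophyll.

Could our chamber's light intensity blur that difference? To make two loci look like one, it would have to leave 75 of 375 resistant seedlings pale, a fifth of them, on every plate. But 180 μmol/m²/s is ordinary growth light for Arabidopsis, ample for greening and unlikely to bleach seedlings after just two dark days. Normal variation between chambers might alter the shade of green, but hardly the category. We would also see a failure that large in the homozygous resistant sectors, while the wild-type sectors would expose weak selection.

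So, with those sectors green and pale respectively, we conclude that the parent was hemizygous for a single segregating, functional kanamycin resistance locus. That locus could contain tandem or tightly linked T-DNA copies, and silent insertions go uncounted. We can take the line forward, expecting a third of the green seedlings to be homozygous, which we identify by their uniformly resistant progeny.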